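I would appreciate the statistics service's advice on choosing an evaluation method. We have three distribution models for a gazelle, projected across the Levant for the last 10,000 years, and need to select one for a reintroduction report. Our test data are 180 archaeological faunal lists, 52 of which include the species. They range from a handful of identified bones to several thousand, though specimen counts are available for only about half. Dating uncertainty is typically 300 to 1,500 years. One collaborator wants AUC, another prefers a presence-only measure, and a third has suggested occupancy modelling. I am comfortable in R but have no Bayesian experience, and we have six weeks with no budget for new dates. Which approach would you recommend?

I would use a presence-only measure as the main criterion, with AUC on the larger assemblages as a check. Gazelle missing from a handful of bones says little about absence, so AUC across all 180 lists would partly measure sample size. Occupancy modelling addresses this, but needs replicate assemblages or good effort data, and half your counts are missing.

For each of the 52 presences, calculate the percentile of its predicted suitability against a background from the same period, and compare the models on their mean percentile, where 0.5 is chance. Draw the background from all faunal sites of that period, or their surroundings if sites are few, to allow for where archaeologists dig. The continuous Boyce index, available in ecospat, is a useful supplement, but will be noisy with 52 records.

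For the check, use lists with at least 100 identified specimens, repeating at 50 and 200 because the cutoff is a judgement. Apply it to presences and absences alike. Where counts are missing, the number of taxa is a rough substitute. Look for the same model ranking at each cutoff, without expecting AUC to rise. It may fall if the short lists come mostly from places predicted unsuitable, because dropping them removes easy absences. Comparing suitability at kept and dropped sites, separately for those with and without gazelle, will show whether that applies here.

Handle dating by drawing an age from each site's calibrated distribution or date range and using the matching climate slice. Repeat this 1,000 times, also resampling whole sites, with identical draws for all three models, and report intervals on the paired differences. If there is no clear winner, say so and favour release areas on which the models agree.

Occupancy modelling becomes worthwhile if many sites have several contemporary assemblages, and unmarked fits it without Bayesian methods. If you recover most of the counts, a simpler alternative is logistic regression of detection on suitability and log specimen count, comparing the models by AIC.

Allow two weeks for cleaning, two for analysis and two for writing, and agree on the criterion before seeing results. Check the identifications first, since gazelle species are hard to separate without horn cores and some reports assign them by geography.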